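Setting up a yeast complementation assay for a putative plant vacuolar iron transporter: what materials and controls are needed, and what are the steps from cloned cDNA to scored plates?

Test for rescue of iron-sensitive Δccc1 yeast, preferably in the DY150 background (a W303 derivative), since BY4741 can give false negatives with some plant VIT-like proteins. You need the mutant, its parent, pYES2, lithium acetate, PEG 3350, carrier DNA, YPD, synthetic medium lacking uracil (SC-Ura), glucose, galactose and ferrous sulfate. The controls are empty vector in both strains and AtVIT1 or CCC1 in the mutant.

1. Subclone the coding sequence into pYES2 and verify it by sequencing.
2. Transform using lithium acetate and PEG, with 40 minutes at 42 °C. Select on SC-Ura with 2% glucose for two to three days at 30 °C.
3. Pour SC-Ura plates with 2% galactose and 0, 3, 5 and 7.5 mM ferrous sulfate. Add fresh, filtered iron at about 55 °C and use within a day, since it oxidises.
4. Grow three independent transformants per construct overnight in SC-Ura, ideally with 2% raffinose for faster induction.
5. Wash, adjust to OD600 1 and spot 5 µl of four tenfold dilutions, with all controls on every plate.
6. Incubate at 30 °C and photograph on days three to five.
7. Score the last dilution that grows. Convincing rescue consistently beats empty vector by at least one dilution on iron, with similar growth without it.

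If induction is toxic, use a weaker promoter on a centromeric vector. If only the positive control rescues, retest in DY150 if you used BY4741, then check expression and localisation with a GFP fusion.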